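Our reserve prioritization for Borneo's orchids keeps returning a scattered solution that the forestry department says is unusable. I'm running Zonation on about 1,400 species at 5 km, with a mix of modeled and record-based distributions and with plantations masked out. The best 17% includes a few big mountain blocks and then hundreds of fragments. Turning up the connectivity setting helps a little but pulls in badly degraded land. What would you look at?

I'd look first at the record-based species. Zonation protects each species' remaining share of its distribution, so a cell holding an orchid's only record is nearly irreplaceable, while a modeled species spreads its value over thousands of cells. Your fragments are probably collecting localities. Overlay the records, then rerun with only the modeled species. If most fragments vanish, replace the points with plausible ranges, say 10 to 25 km buffers clipped to forest of the right elevation and substrate. Downweight old or vague records, though weighting alone rarely dislodges a single-cell species.

Next is habitat condition. A plantation mask treats wrecked and intact forest alike, so connectivity happily fills gaps with either. Add a condition layer based on forest integrity or biomass, checking that it doesn't penalize naturally stunted heath, ultramafic or summit vegetation. Then raise connectivity gradually and stop when coverage of the narrow endemics starts falling sharply. If fragments instead trace the edges of the mask, they are real remnants that no setting will join.

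Third, check the removal rule. Core-area Zonation holds on to every species' best cells, so compare it with the additive benefit function, which favors rich areas at some cost to individual rarities. Also put existing reserves in a hierarchical mask, so that the ranking shows what to add to them.

Before rerunning much, ask the department what minimum size and boundaries they can work with. Using their management units or catchments as planning units may solve the usability problem outright. If it doesn't, move to prioritizr with those units, explicit species targets and a boundary penalty.

Some fragments should survive all this, because limestone and ultramafic outcrops really do hold local endemics. I'd deliver a set of large blocks plus a short list of irreplaceable small sites for lighter protection or field checks, and show how much species coverage that loses against the scattered solution.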